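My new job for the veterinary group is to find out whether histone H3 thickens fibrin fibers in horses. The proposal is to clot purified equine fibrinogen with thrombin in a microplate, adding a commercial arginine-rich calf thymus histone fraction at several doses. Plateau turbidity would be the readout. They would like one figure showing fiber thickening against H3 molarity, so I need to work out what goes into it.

A rushed figure could be wrong on both axes. The arginine-rich product sold as type VIII-S is predominantly H4 and H2 variants by tryptic LC-MS/MS, with a small H3 component. Counting such a powder as H3 exaggerates the dose, and any response might belong to its other histones.

My first task is therefore a 15% SDS-PAGE gel of our lot next to known loads of purified core histones. Overlapping bands will call for a quantitative H3 immunoblot, and LC-MS/MS will confirm the identities. For a mixed lot, I will begin with 50–100 mg/L total protein, described as mixed core histones, and see whether equine fibrin responds. Recombinant H3 gets its own wells on the same plate.

Then there is the vertical axis. Purified fibrin clotted with thrombin can become more turbid while its fibers get thinner, and I should check for that with horse protein too. Diameters need electron microscopy.

I will build the requested figure from pure H3 and measured diameters, and plot the fraction separately by mass.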